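Yeast survival assays are meant to measure how well a nuclease cuts DNA. Near a dispensable chromosome end, however, fission yeast can discard the broken tip, acquire a new one and live, making an efficient enzyme look idle.

Protein-tagging enzymes are often checked by whether they attach biotin to themselves. Unfused AirID shows no such labelling although it is active, possibly because it lacks accessible attachment sites. Each check demands something beyond the activity being judged.

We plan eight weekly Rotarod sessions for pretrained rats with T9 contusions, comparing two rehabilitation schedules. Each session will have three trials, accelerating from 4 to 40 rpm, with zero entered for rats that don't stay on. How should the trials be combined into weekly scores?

Any average inherits those zeros, and a readout with a second requirement gives blanks even when the activity is present. Here that requirement, corresponding to a lethal break or an attachment site, is willingness. Perhaps a third to a half of trained, injured rats won't try, which adds variance and dilutes differences. Deleting all zeros would remove the most impaired animals too. Fix these rules before testing:

1. Define an attempt as forepaw grasp with effort, and record it blind, separately from latency.
2. After a non-attempt, check for pain and cage-lid grip, rest the rat, and retry twice at most.
3. Average attempted trials, including zeros for inability. Treat sessions without attempts as missing.
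4. Report refusals by group and week, and repeat the analysis with them as zeros.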